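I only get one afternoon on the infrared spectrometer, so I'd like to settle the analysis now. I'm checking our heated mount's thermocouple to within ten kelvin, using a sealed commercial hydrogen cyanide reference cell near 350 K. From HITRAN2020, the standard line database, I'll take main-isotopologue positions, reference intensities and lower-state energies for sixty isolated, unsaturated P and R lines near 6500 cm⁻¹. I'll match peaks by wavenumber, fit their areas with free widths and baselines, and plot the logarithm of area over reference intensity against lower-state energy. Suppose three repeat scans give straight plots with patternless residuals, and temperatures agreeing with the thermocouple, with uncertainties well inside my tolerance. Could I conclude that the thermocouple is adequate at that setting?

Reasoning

The spectrometer gives you absorption against wavenumber, and each fitted area tracks the population of one lower state. Dividing by the 296 K reference intensity leaves a slope of minus 1.439 times the difference between 1/T and 1/296. Pressure, path length and the partition function affect only the intercept. At 350 K, the slope is about 0.00075 per wavenumber, and ten kelvin changes it by about 0.00012. Across the thousand or more wavenumbers of lower-state energy your lines should span, an error that large requires a smooth distortion of roughly twelve percent or more.

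Baselines, saturation or instrumental broadening could distort areas, but you are fitting isolated, unsaturated lines with free widths and baselines. Errors tied to line strength would bend the plot, since strength rises and then falls with rotational energy. Errors tied to wavenumber would separate the P and R branches. Neither fits patternless residuals.

The biggest assumption is that the peaks are the lines you think they are. Commercial cells often contain carbon-13 hydrogen cyanide, whose band lies about 36 wavenumbers below the main one, so some peaks could match by accident. However, those matches would be wrong by roughly a dozen rotational lines, the spacings would drift, and the intensity patterns would be displaced. Sixty such assignments would not produce one straight plot across both branches.

A smooth error in the database intensities could preserve straightness, as could a modest temperature gradient along the cell. Yet relative intensities within a simple linear molecule's band follow well-understood rotational factors, making a twelve percent tilt unlikely. To conceal a bad thermocouple, either effect would also have to match its error in both sign and size, and nothing you describe suggests such a coincidence.

If the scans come out as you suppose, you can conclude that the thermocouple is adequate to within ten kelvin at that setting. I would be confident in that reading, so use your afternoon as planned.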